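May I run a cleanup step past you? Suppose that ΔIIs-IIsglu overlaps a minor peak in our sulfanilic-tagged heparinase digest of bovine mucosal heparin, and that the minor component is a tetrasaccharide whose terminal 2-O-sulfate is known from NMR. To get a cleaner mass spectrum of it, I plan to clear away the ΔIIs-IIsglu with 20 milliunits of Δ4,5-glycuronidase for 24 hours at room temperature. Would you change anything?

No, that will do the job. Glycuronidase misleads in these digests when survival is taken as proof of 2-O-sulfation, since many 3-O-sulfated tetrasaccharides with a free 2-OH survive too. You are inferring no structure from survival. Your aim is to remove tagged ΔIIs-IIsglu, which is cleaved completely under those conditions, while the known 2-O-sulfate protects your minor component.

Add the 20 milliunits, leave the tube at room temperature for 24 hours, and inject it as usual. Then collect your spectrum from the cleared region.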